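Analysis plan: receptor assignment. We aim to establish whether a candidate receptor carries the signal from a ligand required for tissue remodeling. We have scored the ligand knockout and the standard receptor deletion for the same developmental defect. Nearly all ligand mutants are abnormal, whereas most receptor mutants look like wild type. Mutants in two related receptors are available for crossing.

Reporting a second receptor now could mistake leftover protein for redundancy, because even an accepted null may make enough to support most remodeling. We will therefore map the deletion and blot the tissue at the remodeling stage. If doubt remains, we will remove the coding region and confirm protein loss. We will then score penetrance and severity in the verified null, standard deletion, ligand knockout and wild type together. If the null matches the ligand knockout, the gap needs no second receptor. Crosses to related receptors will proceed only if it stays milder.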